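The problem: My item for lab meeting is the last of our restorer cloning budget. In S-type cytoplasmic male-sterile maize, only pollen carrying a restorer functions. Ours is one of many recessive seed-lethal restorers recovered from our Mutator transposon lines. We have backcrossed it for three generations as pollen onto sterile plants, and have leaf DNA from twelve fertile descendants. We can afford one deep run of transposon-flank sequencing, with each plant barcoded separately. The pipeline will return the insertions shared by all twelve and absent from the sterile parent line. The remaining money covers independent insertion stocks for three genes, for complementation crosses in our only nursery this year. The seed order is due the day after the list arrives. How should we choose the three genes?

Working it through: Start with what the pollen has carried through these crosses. Each successful grain carried a restorer, but was it necessarily ours? These lines have yielded many restorers, and a recessive seed-lethal change suggests simple loss of function, which Mutator can readily cause. A grain lacking our allele would still function if it acquired another restorer, and every cross selects for such grains. The resulting plant would be fertile without our insertion.

I don't know the rate, but it needn't be large. If 3% of descendants arose that way, the chance of at least one among twelve would be about 30%. One is enough for the pipeline to discard the causal insertion, however deep the run.

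I would therefore change the filter before sequencing, keeping insertions absent from the sterile parent and present in at least ten plants. The barcodes make this free. Among siblings, only about 2% of unlinked heterozygous insertions would pass. If the plants come from different branches, absences throughout one branch should count as a single possible event.

From that list, order the three genes with the best combination of sharing, a disruptive insertion and a mitochondrial function, since the sterility is mitochondrial. A convincing gene in eleven plants should beat an implausible one in twelve. For the complementation crosses, use plants confirmed by PCR to carry the candidate insertion.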